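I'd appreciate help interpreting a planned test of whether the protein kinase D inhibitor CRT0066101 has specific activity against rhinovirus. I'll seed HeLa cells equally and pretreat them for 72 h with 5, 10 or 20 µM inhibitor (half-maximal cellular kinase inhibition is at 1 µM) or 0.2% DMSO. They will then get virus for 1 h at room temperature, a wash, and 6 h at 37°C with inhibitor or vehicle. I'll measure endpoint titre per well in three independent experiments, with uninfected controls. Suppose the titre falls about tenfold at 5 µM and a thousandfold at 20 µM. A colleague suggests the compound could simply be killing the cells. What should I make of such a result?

My first thought is that seven hours of infection leaves little time for killing, but these cells will already have spent 72 hours in the drug. Equal seeding does not mean equal numbers at infection. HeLa cells double roughly daily, so vehicle wells could expand about eightfold, confluence permitting. Growth arrest alone could therefore explain most of a tenfold fall in titre per well, with no dead cells to see. Prolonged exposure is also likely to impair growth with this compound, which is antiproliferative in cancer lines at low micromolar concentrations.

A thousandfold fall needs more than arrest, so I compare it with target inhibition. On a simple binding curve, 5 µM inhibits about 83% of kinase activity and 20 µM about 95%. Residual activity falls only three- to fourfold while titre falls another hundredfold. A steep dependence on the kinase is possible, but off-target toxicity over three days is more plausible. Losing 99% of an arrested culture would roughly suffice, and sick survivors would make less virus too. Uninfected controls reveal none of this unless their cells are counted.

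I would therefore not read this result as specific antiviral activity. Your colleague is probably partly right, with reduced growth likely at 5 µM and death increasingly likely at 20 µM. I would shorten pretreatment to about an hour, include doses around 1 µM, and measure cell number and viability in parallel wells at infection and harvest. A titre drop with cell number and health preserved would support antiviral activity, and an unrelated inhibitor or knockdown could then test the kinase's role.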